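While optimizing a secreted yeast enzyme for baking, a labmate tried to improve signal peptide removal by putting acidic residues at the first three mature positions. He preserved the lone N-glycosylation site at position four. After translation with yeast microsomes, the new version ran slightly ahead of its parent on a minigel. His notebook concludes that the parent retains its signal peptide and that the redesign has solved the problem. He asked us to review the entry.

Reading a faster band as better cleavage is customary, but it assumes that both proteins carry the same glycan. Acidic residues just after the cleavage site can stop a neighboring intact sequon from being used. Both enzymes might therefore be fully cleaved, with the redesign lighter by one 2–3 kDa glycan. The parent can be glycosylated even if its first residues bind an export receptor.

He should digest both with Endo H. If the parent drops to the level of an unmoved redesign, glycosylation explains the gap. If the redesign drops too, it has a glycan.

To settle cleavage, he should substitute glutamine for the acceptor asparagine in the parent, the redesign and a noncleavable derivative. All five belong on one long gel, with and without proteinase K, so that unimported precursor can be disregarded. A protected redesign band aligned with both cleavable glutamine standards, below the parent, is cleaved and unglycosylated.

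Only some acidic mutants behave this way, and experience elsewhere is mixed. He needs these controls on his own enzyme before accepting either explanation.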